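**Split essential genes in fission yeast**

Someone counting integrated HIV reporters in dividing T cells would naturally assume that a late harvest is cleanest. Yet cells expressing viral genes are probably outgrown while silent carriers persist, so a drug that both blocks integration and silences the virus can look ineffective. Growth changes who is left to be measured.

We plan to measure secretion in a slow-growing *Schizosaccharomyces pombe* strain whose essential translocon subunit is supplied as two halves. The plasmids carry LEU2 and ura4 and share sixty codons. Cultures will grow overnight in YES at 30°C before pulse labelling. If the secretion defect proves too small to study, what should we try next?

Here too, a costly state must last through many divisions, which favours any cell relieved of it. The counterpart of the silent carrier would be a cell that rebuilds the gene, masking the defect. In budding yeast, intact protein can return after one unselected night, probably by recombination. In fission yeast this is only a suspicion. Harvesting earlier may not suffice, but these plasmids have markers that can be enforced.

1. Restart from the earliest stock.
2. Select both markers at every stage, on EMM without leucine or uracil, even though both halves seem indispensable.
3. Blot these cells beside a YES culture and a full-length control. Reversion should give an intact band after YES.
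4. Repeat the labelling with selected cultures lacking that band.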